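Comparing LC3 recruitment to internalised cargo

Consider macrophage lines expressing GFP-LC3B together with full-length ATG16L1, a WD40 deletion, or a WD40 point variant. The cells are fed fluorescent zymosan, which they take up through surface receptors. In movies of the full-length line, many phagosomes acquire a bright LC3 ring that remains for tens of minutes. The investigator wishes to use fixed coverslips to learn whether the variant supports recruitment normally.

Before relying on fixed images, ask whether the event lasts long enough to be captured. Visible overlap is approximately arrival rate times residence time. Internalised IL-10RB shows little overlap with LC3, probably because its stay is brief, and it needs bafilomycin A1 pretreatment to expose a WD40-dependent difference.

Here the rings persist for tens of minutes, so ordinary fixation will catch them. Bafilomycin would actually suppress the signal, because LC3-associated phagocytosis is an established V-ATPase-dependent process. That mechanism is what predicts drug sensitivity, whereas a WD40 requirement alone does not.

The standard assay therefore applies. Give all three lines the same particle dose without inhibitor, and fix them at a time when rings are plentiful in the movies. In each cell, divide LC3-ringed phagosomes by all internalised particles, and report uptake separately. Average within each independent experiment. Provided that the controls are clearly apart, express the result as (variant − deletion)/(full-length − deletion), which places the variant on a scale from zero for the deletion to one for full-length protein.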